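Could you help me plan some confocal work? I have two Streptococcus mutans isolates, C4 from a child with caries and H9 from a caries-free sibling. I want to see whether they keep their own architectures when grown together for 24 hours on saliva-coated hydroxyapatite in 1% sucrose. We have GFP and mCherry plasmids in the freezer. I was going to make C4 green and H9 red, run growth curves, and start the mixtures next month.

Make both isolates in both colors, and choose the pair only after imaging each strain alone. An mCherry construct can clump one isolate while leaving another unchanged, and normal growth or biomass would not rule that out. Support for this effect is sparse and its cause is unsettled, so test mCherry before deciding against it.

Grow the four derivatives and two unlabeled parents on separate discs on at least three independent occasions. Use a shared, spectrally separate counterstain, add fluorescent dextran for glucan, and image at least five sites per disc. Compare overall form, coverage, aggregate size and thickness. Exclude any derivative, green or red, whose departure from its parent consistently exceeds replicate variation.

Should only H9-mCherry fail, pair C4-mCherry with H9-GFP. Should all pass, run both pairings and confirm that structure tracks the isolate. If no pair survives, switch reporter or vector. Never pool data from a failed strain.

Finally, compare 1:1 mixtures with the same labeled strains grown singly at equal total inoculum. Measure height, volume per area and overlap, and inspect side views too.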